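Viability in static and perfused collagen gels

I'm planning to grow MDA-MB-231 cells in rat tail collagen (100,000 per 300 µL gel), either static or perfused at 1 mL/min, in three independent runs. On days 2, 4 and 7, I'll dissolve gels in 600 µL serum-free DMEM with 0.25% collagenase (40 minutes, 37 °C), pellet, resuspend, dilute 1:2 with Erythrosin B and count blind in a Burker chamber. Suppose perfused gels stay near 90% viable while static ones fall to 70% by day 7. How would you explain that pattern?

Collagenase frees cells by digesting the matrix, and Erythrosin B then stains those whose membranes have failed. Your percentage therefore describes membrane integrity among the cells recovered from the whole gel.

Could that handling create the difference? Forty minutes in collagenase without serum is a mild treatment for MDA-MB-231 cells, and both groups receive it. Perfused gels remaining near 90% show that it kills few cells. Selective washout is also unlikely to explain twenty percentage points, since cells dying inside the gel remain largely trapped in a mesh with pores smaller than they are.

The best explanation is that perfusion improves survival by improving transport. A 300 µL gel is typically a few millimetres thick, and in static culture it depends on diffusion through both the collagen and the unstirred medium above it. Your starting density of about 330,000 cells per mL makes modest demands, but several doublings over a week could raise those roughly five- to tenfold. Oxygen and glucose then fall while lactate and acid accumulate, especially deep in the gel. Flow at 1 mL/min continually renews the medium at the gel, easing these gradients.

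You should therefore see similar viability on day 2, with the gap opening around day 4 or later, and probably more live cells per perfused gel in the same chamber counts. The pattern supports better survival under perfusion, although it does not single out which supply or waste product becomes limiting first.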